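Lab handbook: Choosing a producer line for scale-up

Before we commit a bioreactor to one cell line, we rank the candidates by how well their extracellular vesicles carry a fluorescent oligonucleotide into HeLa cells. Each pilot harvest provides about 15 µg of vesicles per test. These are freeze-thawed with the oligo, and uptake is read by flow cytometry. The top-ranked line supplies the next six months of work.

1. Do not ultracentrifuge after loading unless you have verified recovery. At this scale, one spin can remove nearly all vesicle-associated signal, making good candidates look inactive.
2. Add each entire loading mixture to cells, so that pellet recovery cannot determine the ranking.
3. Give control wells identical oligo input, buffer and final volume without vesicles, because unloaded oligo also contributes fluorescence.
4. Rank by fluorescence with vesicles minus control fluorescence.

Evidence for the loss is limited, so test any proposed cleanup by comparing bead-captured vesicle fluorescence before and after it.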